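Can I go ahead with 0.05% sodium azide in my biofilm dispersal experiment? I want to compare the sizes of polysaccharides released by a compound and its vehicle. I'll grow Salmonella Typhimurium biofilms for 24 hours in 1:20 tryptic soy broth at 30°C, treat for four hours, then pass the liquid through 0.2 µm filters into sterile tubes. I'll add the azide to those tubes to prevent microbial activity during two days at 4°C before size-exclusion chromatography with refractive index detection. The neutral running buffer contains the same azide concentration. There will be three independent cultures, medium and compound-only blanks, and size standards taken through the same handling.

A refractive index detector registers the difference between the eluate and the running buffer as material leaves the column. For that trace to represent the sizes of released polysaccharides, the polymers must survive storage unchanged, elute according to size and be distinguishable from anything added. Azide could matter at each step, or by affecting release itself.

An effect on release would be serious, since azide inhibits respiration and could alter dispersal. Here it meets the sample only after treatment has ended and the cells have been filtered out, so the biofilm is never exposed. During storage, 0.05% azide, about 8 mM, is not expected to cleave polysaccharides in cold, dilute medium. It would not inactivate every secreted hydrolase, but holding the filtrate at 4°C slows such enzymes, and nothing stated suggests appreciable degradation. Filtration, sterile tubes and preservative together make regrowth unlikely.

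On the column, azide contributes a little ionic strength and has a refractive index signal of its own. The running buffer contains the same concentration, so that signal largely cancels, and any residual mismatch should appear with the small molecules, away from the polymers. The neutral buffer also avoids the acidic conditions that favour volatile hydrazoic acid. Standards taken through the same handling experience the same solvent conditions, so their calibration applies to the comparison of apparent sizes.

Broth components or the compound might produce peaks that resemble released material, but the medium and compound-only blanks will reveal those. Both treatment groups receive identical preservation, and three independent cultures will show how consistent any difference is. No step between the biofilm and the trace depends on an unsupported assumption about the preservative.

Go ahead with 0.05% sodium azide as planned.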